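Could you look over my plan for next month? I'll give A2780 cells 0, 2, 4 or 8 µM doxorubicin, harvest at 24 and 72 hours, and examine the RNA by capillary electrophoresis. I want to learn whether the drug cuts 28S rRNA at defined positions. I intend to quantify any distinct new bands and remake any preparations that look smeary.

Keep the smeary preparations, because diffuse fragments are how clean A2780 cells respond to doxorubicin. Mycoplasma changes that response into a few distinct bands, so your plan would favour contaminated material.

At each harvest, sample the same flasks for Mycoplasma PCR, and include positive and negative controls. If they test negative, interpret the traces, smear included, and follow up any sharp bands that depend on treatment. If they test positive, repeat the series with never-infected cells, or antibiotic-cured cells that retest negative, and answer your cleavage question from the repeat.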